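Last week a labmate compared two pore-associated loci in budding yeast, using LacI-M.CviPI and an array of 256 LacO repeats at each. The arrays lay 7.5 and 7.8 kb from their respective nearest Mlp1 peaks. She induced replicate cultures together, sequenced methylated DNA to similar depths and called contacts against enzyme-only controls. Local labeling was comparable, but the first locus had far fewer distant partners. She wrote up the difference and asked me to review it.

Most people would compare the counts directly, and here that is right. Such comparisons mislead when one array sits within about 3 kb of a pore anchor, where restricted movement probably hides distant partners without weakening local labeling. Her arrays are almost equally spaced from their anchors, and both are well past 6 kb, so neither needs moving. She should report that the first viewpoint detects fewer partners under these conditions, state both distances and proceed with routine targeted 3C confirmation of selected pairs.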